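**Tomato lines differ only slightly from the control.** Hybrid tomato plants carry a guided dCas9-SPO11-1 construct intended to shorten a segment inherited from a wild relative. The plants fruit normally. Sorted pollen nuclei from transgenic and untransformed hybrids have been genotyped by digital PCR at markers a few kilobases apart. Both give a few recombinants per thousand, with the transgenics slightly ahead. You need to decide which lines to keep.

Dividing these raw rates could make a useful line look ordinary. False recombinants can be as common as true ones, and they pull the ratio toward one. Normal fruiting is no reassurance either, because the native gene supports meiosis even when the fusion is inactive.

1. Inspect the construct. In rice, the intron-containing genomic fusion can restore mutant fertility where the cDNA version fails, for unknown reasons. Genomic sequence is a sensible starting point, but tomato needs its own test.
2. Establish function. Transform material segregating for a spo11-1 null, identify homozygous mutants and compare seed set with dCas9-only controls. Look for intact fusion in anthers, since released SPO11-1 could also rescue.
3. Screen many hybrid events for full-length protein, each individual guide and target binding by ChIP-qPCR. Expect very few to pass everything. Binding alone does not prove activity.
4. Repeat the assay with the test hybrid, the wild-type hybrid and a mixture of both parents' pollen in the same run. Every recombinant in the mixture is false, so it measures background. Drop probes that separate alleles poorly. Start with 1,000–2,000 nuclei per 26,000-partition well, and allow for only about a fifth being genotyped.
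5. Express each rate as recombinants per genotyped nucleus, and calculate (test − background)/(control − background). Report the raw ratio too. Carry uncertainty from all three counts, because the corrected denominator is small.
6. Retest progeny still heterozygous across the segment, including siblings with the fusion but no guides. Check the baseline in F2 plants, counting two meioses each.

Even a working fusion may leave crossovers unchanged. Support in rice is limited and results vary among laboratories, so keep lines on the strength of a corrected increase that you can reproduce in tomato.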